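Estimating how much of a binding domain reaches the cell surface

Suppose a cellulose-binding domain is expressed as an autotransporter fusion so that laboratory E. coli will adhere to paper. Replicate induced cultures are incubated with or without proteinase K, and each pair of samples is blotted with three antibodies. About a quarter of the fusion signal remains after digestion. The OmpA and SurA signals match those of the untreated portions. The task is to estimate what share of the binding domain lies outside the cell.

Most people would first take the lost signal as the exposed share, giving about three quarters. In this case they would be right.

That reading fails when an overexpressed fusion weakens the envelope and lets the enzyme reach internal protein. OmpA can survive such damage almost untouched, so the deciding evidence is a soluble, protease-sensitive periplasmic protein in the same cells. SurA is such a protein, and here all of it remains. The periplasm was protected, and the usual analysis can proceed.

The full procedure begins with splitting each induced culture in two. One portion receives proteinase K, typically starting at 100 µg/ml for 30 minutes at 37 °C, and the other receives buffer. Add PMSF to stop digestion, load equal amounts of cells, and measure the fusion, OmpA and SurA.

Next, divide each treated signal by its mock value. Call the result F for the fusion and S for SurA, and check that F lies below S by more than the scatter among replicates. With F near 0.25 and S near 1, the gap is wide. The rough, unvalidated adjustment for leakage, 1 − F/S, reduces here to the ordinary 1 − F, or about 0.75. There is no reason to lower induction or repeat the digestion on ice.

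Complete the work with the customary microscopy. Stain unpermeabilized cells by immunofluorescence beside known displayed and periplasmic controls, bearing in mind that a buried epitope can prevent staining. View the cells by phase contrast as well, since elongation can reveal stress that growth measurements miss.

Report that roughly three quarters of the cell-associated fusion is accessible from outside. The figure is semi-quantitative and may be low if some exposed domains resist digestion. Any cargo shed from the cells would require a separate analysis of the medium.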